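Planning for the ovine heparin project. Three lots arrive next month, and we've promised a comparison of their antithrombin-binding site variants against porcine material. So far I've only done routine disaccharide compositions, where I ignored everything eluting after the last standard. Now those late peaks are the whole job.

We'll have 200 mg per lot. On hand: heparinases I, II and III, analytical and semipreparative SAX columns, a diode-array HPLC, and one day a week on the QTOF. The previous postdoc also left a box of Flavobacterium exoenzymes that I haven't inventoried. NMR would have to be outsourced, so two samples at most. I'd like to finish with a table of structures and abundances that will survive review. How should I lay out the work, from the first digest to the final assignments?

I'd quantify every lot by analytical SAX and identify each distinct peak only once. Rehearse on porcine heparin now, since its main resistant 3-O-sulfated tetrasaccharides are published and can become your references.

Digest 1 mg portions in triplicate with all three heparinases at pH 7 and 30 °C with 2 mM calcium, adding enzyme until the profile stops changing. Include three porcine lots if possible. Report mole percent from all the 232 nm areas, stating that you assume equal response.

Then digest 50 to 100 mg of pooled ovine material for semipreparative SAX. Neutralize and desalt promptly, avoiding alkali and heat, which degrade these products. Batch fractions for the QTOF, using gentle intact mass measurements for composition and MS/MS for sulfate placement.

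Inventory the box now for Δ4,5 2-O-sulfatase and glycuronidase, and check both on standards. Assign 2-O-sulfation at the unsaturated end with the sulfatase, looking for an 80 Da loss and a retention shift. Cross-check untagged peaks by diode array against standards of both types, since that sulfate lowers the 232 nm maximum by about 2 nm. Glycuronidase helps only when it cuts, because these tetrasaccharides often resist even with a free 2-OH. Save NMR for the two most important new or ambiguous peaks, aiming for 0.5 mg each.

In the table, give abundance, spread and evidence for each structure, marking tentative assignments. Reviewers may point out that these fragments cover only part of the binding site and don't prove binding, so add anti-Xa activities, or antithrombin affinity fractionation if you want to claim that a new variant binds.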